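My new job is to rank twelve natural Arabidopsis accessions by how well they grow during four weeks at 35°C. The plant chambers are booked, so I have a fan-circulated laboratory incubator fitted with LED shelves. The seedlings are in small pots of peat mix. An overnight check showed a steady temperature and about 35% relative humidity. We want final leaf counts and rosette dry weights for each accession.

Most people would stand the pots in water and let transpiration cool the leaves. But this incubator's hot, dry air could stall even tolerant accessions, probably by drawing water out faster than roots can supply it. Weeks above about 32°C call for at least 80% relative humidity, whatever box supplies the heat. I will add vented covers and log humidity and temperature beneath them, since covers can trap warmth. That threshold rests on limited experience, so I will first compare covered and open pots at the same measured temperature.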